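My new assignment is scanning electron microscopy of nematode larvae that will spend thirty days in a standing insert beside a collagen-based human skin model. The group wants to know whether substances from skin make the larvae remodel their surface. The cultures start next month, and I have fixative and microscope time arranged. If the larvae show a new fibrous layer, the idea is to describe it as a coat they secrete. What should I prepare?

I need a way to tell whose material I'm photographing. In these co-cultures, living larvae can become buried in cells and matrix even though they have an insert to themselves. A micrograph of fibres won't tell me who made them, and picking lively larvae won't help, since the covering doesn't seem to hurt them. Not all labs get the same result, so I have to check our cultures.

That makes my first job a conversation with whoever builds the skin. Its cells need a stable genetic label found nowhere else in the well. I also want larvae beside cell-free gel in separate wells, treated the same way for all thirty days. I'll image both sets for the label before any cleaning, dehydration or coating. Labelled cells on larvae from the skin wells will mean that separation broke down.

If I see them, or can't get the check done, my captions will say "surface material after co-culture, origin undetermined, contact not excluded". I'm requesting the labelled cells today and booking fluorescence imaging ahead of the electron microscope.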